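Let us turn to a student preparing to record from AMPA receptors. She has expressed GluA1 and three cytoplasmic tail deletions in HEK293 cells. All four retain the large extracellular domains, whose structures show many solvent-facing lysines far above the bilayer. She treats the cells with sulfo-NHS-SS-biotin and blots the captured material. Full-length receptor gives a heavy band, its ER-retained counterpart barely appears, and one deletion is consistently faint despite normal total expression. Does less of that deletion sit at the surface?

A biotinylation band reflects two things multiplied together: how much protein is on the surface, and how readily that protein takes the label. You should worry about the second whenever there are few accessible lysines outside the cell. Lipid-tagged mouse TMC1, for instance, can reach the surface yet label poorly, probably for that reason. With such a protein, you would measure confocal overlap with a plasma membrane marker and back it up by fractionation.

Now look at what our student has. Her receptor displays plenty of lysines well clear of the membrane. Her deletions lie on the other side of the bilayer and leave those lysines alone. And her own parent construct labels far better than its retained counterpart. She has no reason to change assays.

She should keep her exposures in the linear range, check that a cytosolic protein stays out of the captured fraction, and compare captured-to-total ratios over independent transfections. So yes, she can read the faint band as less surface receptor. How much current each receptor passes is a matter for her recordings.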